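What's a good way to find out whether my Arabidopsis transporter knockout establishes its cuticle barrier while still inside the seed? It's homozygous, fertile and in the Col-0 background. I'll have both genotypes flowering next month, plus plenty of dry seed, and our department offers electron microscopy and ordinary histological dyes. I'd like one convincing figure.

Best answer: You're asking when something works, which makes the age of the specimen part of the evidence. An older specimen may have lost a function that it once had. Dark-grown seedlings, the handiest material here, can admit dye even though the embryos kept it out, perhaps because elongation stresses a fragile cuticle. Your figure could then show a later failure under an embryonic label.

So make the figure from dissected embryos that have reached full size but haven't begun drying. Don't judge readiness by electron microscopy: the layer appears unbroken at heart stage, yet dye exclusion only starts near mid torpedo. Find a suitable age by staining Col-0 from dated flowers, and check that the knockout has kept pace. Dip intact embryos in 0.05% toluidine blue with 0.4% Tween 20 for one minute and rinse five times. Show representative images of both genotypes, with the percentage stained from a large sample.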